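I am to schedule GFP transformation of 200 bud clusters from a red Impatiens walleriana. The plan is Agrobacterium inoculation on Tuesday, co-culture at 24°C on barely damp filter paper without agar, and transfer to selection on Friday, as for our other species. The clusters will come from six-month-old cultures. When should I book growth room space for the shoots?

Most people would worry about bacterial overgrowth, but paper that dry keeps it in check on these clusters for up to ten days.

What bothers me is Friday, a deadline carried over from other plants. When something works slowly, stopping at the usual time makes it seem not to work at all. I remember that sulfonamide-resistant E. coli mutants can take a week to form colonies under the drug, so the normal two-day look suggests that there are none.

My Friday transfer would be that premature look, except that carbenicillin would suppress the bacteria, so I couldn't count on waiting to rescue it. I would book shelves for shoots that mostly never came, and then blame the cultivar.

Impatiens clusters give only a few fluorescent shoots after three days, and need six or seven to reach about 30% expression. No one has established why. The paper already allows that long, so I'll use about 40 µL of inoculation medium per dish of ten, keep them dark, and transfer on the following Monday, day six. I'll book the space for five to eight weeks after that.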